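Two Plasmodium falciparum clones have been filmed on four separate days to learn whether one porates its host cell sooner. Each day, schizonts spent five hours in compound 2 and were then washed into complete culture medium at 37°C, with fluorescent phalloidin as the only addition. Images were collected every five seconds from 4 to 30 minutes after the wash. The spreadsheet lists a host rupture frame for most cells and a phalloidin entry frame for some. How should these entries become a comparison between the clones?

Every egress time is the sum of the intervals a cell passes through after washout, each running at the pace its surroundings allow. Write the host rupture time as R = P + g, where P is the time from washout to poration and g is the gap between poration and rupture. Normally P lasts minutes and g lasts seconds.

When E64 is added to hold porated cells for scoring, it prevents rupture, but it can also change P to P + d. The delay d can be about as large as P itself. The measured difference between clones A and B then becomes (P_A − P_B) + (d_A − d_B), and the second term need not vanish. Reports of this delay are mixed, so anyone using E64 should check it by timing vacuole rupture with and without the drug.

In these movies, phalloidin was the only addition. There is no d term, and the ordinary calculation follows.

1. Convert frame number n to minutes since washout with t = 4 + 5(n − 1)/60.
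2. Where phalloidin entry was caught, use that frame for P. Elsewhere, report R as its upper bound, since g cannot be negative.
3. Because g is tiny beside P, use R as a close stand-in when comparing whole populations.
4. Keep cells that had burst by the first frame as R ≤ 4, and cells still intact at the end as R > 30. Report both fractions.
5. For each clone and day, compute F(t), the number ruptured by time t divided by all schizonts followed. The median is the first time at which F reaches 0.5.
6. Take the difference between the clones' medians for each day. Report the mean of the four differences with a 95% interval of ± 3.18s/√4, where s is their standard deviation.

This estimates the timing difference between the clones, with no adjustment needed.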